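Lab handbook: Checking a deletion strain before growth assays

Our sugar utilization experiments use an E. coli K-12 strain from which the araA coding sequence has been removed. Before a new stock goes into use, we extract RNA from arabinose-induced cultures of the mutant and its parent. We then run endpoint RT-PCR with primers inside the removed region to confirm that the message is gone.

Bands arise from any transcript carrying both primer sites. In mammals, that includes transcribed retrocopies, reinserted copies of spliced mRNA that survive a knockout. E. coli lacks these, so the ordinary test applies.

1. Treat with DNase and include no-RT controls, because genomic DNA gives the same product.
2. Amplify a reference transcript from both strains, because failed cDNA also gives blank lanes.
3. Accept the stock if only the parent gives the araA band. Otherwise, check for contamination or a mixed culture, since a pure mutant has no template.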